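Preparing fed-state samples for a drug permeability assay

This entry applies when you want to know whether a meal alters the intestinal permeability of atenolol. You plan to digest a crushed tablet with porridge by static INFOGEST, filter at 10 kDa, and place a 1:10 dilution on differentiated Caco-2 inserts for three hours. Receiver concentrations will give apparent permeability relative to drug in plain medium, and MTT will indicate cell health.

Filter at 3 kDa, dilute 1:10 and measure drug recovery after filtration. Food digests filtered at 10 kDa and diluted this much lower Caco-2 resistance within 2–4 hours, usually with passable MTT. Expect the same risk here, where leakage could mimic a meal effect. Results vary across labs and some foods still fail, so test your drug-containing digest on your own monolayers. Divide midpoint and final transepithelial resistance by each well's initial value, then by the medium-only ratio. Calculate permeability if both results and viability reach 80% of control. Otherwise, dilute further and retest.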